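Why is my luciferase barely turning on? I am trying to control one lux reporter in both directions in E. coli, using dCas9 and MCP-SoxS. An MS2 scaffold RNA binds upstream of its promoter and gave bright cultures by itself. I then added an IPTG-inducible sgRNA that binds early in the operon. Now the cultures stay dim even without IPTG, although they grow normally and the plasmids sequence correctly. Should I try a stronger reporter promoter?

Change the sgRNA's scaffold first. Your IPTG promoter probably leaks, and plain sgRNA seems to capture dCas9 much more effectively than MS2 scaffold RNA. A little can both displace your activator and block the operon. A stronger reporter promoter fixes neither effect.

Put both spacers on one scaffold, such as b2 with a single 3′ MS2 hairpin. Keep the activator about 81 bases upstream of the transcription start and the repressor downstream of the promoter, where it still represses with SoxS attached. Express enough MCP-SoxS for both, and keep guide levels moderate and leak low. Trimming the sgRNA spacer by four bases is unlikely to rescue activation when both guides control one gene.

Some labs manage with unmatched guides, so test this explanation. Read luminescence with neither guide, each alone and both induced, then repeat using a reporter lacking the repression site. If IPTG dims that control, competition remains, so lower repressor expression while checking that repression holds. If only the reporter with the site stays dim without IPTG, tighten the leaky promoter.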